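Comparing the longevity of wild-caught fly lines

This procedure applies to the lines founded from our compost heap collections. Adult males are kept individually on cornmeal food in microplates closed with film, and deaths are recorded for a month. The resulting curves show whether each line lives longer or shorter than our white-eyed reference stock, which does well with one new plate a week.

1. Give all lines fresh plates every 2–3 days. Condensed water builds up under film and appears to kill flies, and frequent replacement helps vulnerable lines survive.
2. Do not copy the reference stock's weekly schedule. Tolerance varies by strain, so housing deaths can pass for inherited short life.
3. Stay with 96-well plates. Roomier wells offer no rescue and may cost you older flies.
4. Record droplets and wet carcasses, and keep some flies in vials for comparison. The cause is unconfirmed, and full lifespan is not guaranteed.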